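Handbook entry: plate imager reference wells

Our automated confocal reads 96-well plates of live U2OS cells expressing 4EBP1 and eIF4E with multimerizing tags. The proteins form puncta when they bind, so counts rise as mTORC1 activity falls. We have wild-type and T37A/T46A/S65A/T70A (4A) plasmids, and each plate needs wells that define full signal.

1. Define full signal with 4EBP1 in which every serine and threonine is alanine. The 4A reporter still gains puncta upon mTORC1 inhibition, probably through unmapped sites, so it sets the ceiling too low and cannot serve as a counter-screen. Replacing the RAIP motif (residues 13–16) with alanines is a less characterized alternative.
2. Include Y54A/L59A, because preventing eIF4E binding exposes unrelated aggregation.
3. Include a version retaining only the four major sites among its serines and threonines. A wild-type response shows that heavy mutation does not force clustering.
4. Give each construct, including 4A, vehicle or 50 nM Torin1 for about 12 hours, since puncta develop slowly.
5. Compare matched fluorescence bins, because expression affects clustering. Score the percentage of cells exceeding ten puncta, using about 50 cells in each of three replicates.
6. Approve the reference only if both treatments score equally high. Evidence comes from one cytosolic design and other labs report mixed results, so confirm this, and the 4A response, on our imager.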